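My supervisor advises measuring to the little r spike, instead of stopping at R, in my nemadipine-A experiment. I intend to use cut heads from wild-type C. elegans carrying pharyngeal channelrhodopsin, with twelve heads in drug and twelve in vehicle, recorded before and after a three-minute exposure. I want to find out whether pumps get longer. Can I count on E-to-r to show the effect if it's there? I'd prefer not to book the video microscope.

No, you can't count on it, though it is worth scoring. The drug lengthens filmed contractions by about a third in intact wild-type worms paced at 1 Hz, and E-to-R can show nothing in cut heads after a brief, lower dose. The support for E-to-r catching that lengthening is limited and comes from traces with a clear r. Labs also get different results, so you need to see how both intervals behave in your hands.

1. Pace at 1 Hz with 10 or 35 ms blue pulses. Avoid fast pacing, which shrinks the drug's effect in wild type.
2. Drop the first five pumps of each train, and hide the treatment labels.
3. Mark E, R and r by hand on the same pumps. This is the essential step, because R marks corpus repolarization and r marks the later repolarization of the terminal bulb.
4. Expect r to be indistinct quite often. Enter it as missing, never use R in its place, and report the scorable fraction for drug and vehicle.
5. Work out each head's change in mean E-to-R and mean R-to-r, and compare the groups with two-sided tests.

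If r is frequently unreadable or the estimate is noisy, either confine your claim to E-to-R or book the microscope after all. For filming, immobilize intact worms on 10% agarose with polystyrene beads, record the grinder at 20 frames per second, and average many contractions on a kymograph. Allow for the drug getting into intact worms less readily.

If r is readable, decide from the two comparisons. When R-to-r changes, report E-to-r along with E-to-R. When only E-to-R changes, keep the standard measure. When neither changes, repeat with a higher dose or a longer exposure than your three minutes before calling the drug inactive.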